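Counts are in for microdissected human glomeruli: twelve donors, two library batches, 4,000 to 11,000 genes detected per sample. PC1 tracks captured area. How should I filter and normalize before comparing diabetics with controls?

I'd use edgeR with TMM normalization and include batch and log captured area in the model. PC1 probably reflects low input reducing library complexity, which scaling alone won't fix. I'm assuming these are raw RNA-seq counts.

1. Plot area against diagnosis and batch first. Diabetic glomeruli are often enlarged, so area may carry disease signal. If diagnosis and batch coincide completely, no correction can separate them.

2. Check library size, genes detected, mapping rate and mitochondrial fraction. Drop samples only if they are outliers on several measures, as 4,000 genes alone isn't grounds for exclusion.

3. If you have several libraries per donor, sum their counts and areas within a batch. Your sample size is twelve donors. If donors span batches, use voom with duplicateCorrelation, blocking on donor.

4. Run filterByExpr with diagnosis as the group, which keeps genes with roughly 10 counts in at least as many samples as the smaller group. If detection still tracks area strongly, also require nonzero counts in about 75% of samples, and inspect genes confined to one group separately.

5. Recalculate library sizes and apply TMM, or TMMwsp if many zeros remain. Don't divide counts by area. Repeat the PCA on log CPM to see how much of the trend survives.

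6. Fit `~ batch + log(area) + diagnosis` using glmQLFit with `robust=TRUE`, and test at 5% FDR. Keep batch-corrected values for plots only.

7. Refit without area, then leave out each donor in turn. Trust hits whose direction and size hold. If area barely overlaps between groups, report both models, since adjustment may remove real biology.

If unexplained structure remains, try one RUVSeq or sva factor in place of area, as twelve donors won't support many covariates. Before interpreting hits, compare podocyte markers (NPHS1, NPHS2) with tubular ones (LRP2, UMOD), because tubular carryover and podocyte loss can both look like gene regulation.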